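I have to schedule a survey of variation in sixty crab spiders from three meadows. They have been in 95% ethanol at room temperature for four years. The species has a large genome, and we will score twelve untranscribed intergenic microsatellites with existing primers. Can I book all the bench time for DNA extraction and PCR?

Old spiders headed straight for DNA work make me pause. People often route around a signal they assume is destroyed, when enough pieces remain to read. Spiders stored like mine can still give transcriptomes with thousands of genes, probably because dehydration slows RNA decay, so for coding sequences I would try RNA first.

But that oversight costs something only if the surviving material holds the answer. My loci are untranscribed. These animals may contain excellent RNA, and it still couldn't supply one of my genotypes.

I'll book the usual workflow: DNA from legs, PCR for the twelve loci, and fragment sizing with ordinary controls. The schedule needs no RNA pilot.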